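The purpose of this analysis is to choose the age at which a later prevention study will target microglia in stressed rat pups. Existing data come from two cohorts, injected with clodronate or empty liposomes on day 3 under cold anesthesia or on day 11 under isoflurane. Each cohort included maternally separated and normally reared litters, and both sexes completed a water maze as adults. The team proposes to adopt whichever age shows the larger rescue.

Select an age only after repeating both ages with saline and uninjected groups added under each rearing condition. Empty liposomes can alter microglia in very young pups, so a larger rescue could mark the age when the injection contributes most to the deficit. Support for this explanation is limited, and the existing cohorts cannot test it.

The ages will run concurrently, with anesthesia matched where feasible. For every age, sex and treatment, the separation effect will be the separated mean minus the normally reared mean, modeled with litter as a random effect. Interaction contrasts with 95% confidence intervals will compare that effect between saline and uninjected, empty liposomes and saline, and clodronate and empty liposomes.

An age qualifies if impairment is comparable across the three controls and diminishes with clodronate. Impairment restricted to injected controls will not qualify, and wide intervals will count as inconclusive.

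Supporting analyses will compare the percentage of unbranched microglia about 24 hours after saline or empty liposomes, check replication across vehicle cohorts, track repopulation and assess whether depletion harms normally reared rats.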